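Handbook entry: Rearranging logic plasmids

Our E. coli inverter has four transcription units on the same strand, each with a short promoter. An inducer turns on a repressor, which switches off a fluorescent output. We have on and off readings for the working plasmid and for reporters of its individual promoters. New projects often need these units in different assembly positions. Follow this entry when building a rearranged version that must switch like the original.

1. List every promoter whose upstream junction will change. RNA polymerase contacts DNA before the -35 box, so a different four-base scar can shift expression more than tenfold despite identical parts. Translational insulators do not help.
2. Estimate your margin. A signal B times autofluorescence becomes 1 + (B - 1)/f after an f-fold fall. Allow tenfold for unmeasured combinations. If that is intolerable, keep the original junction or continue below.
3. Measure each promoter with a reporter behind every junction it will use, because one promoter's ranking does not predict another's. Take the working construct's level as the target.
4. Build a library in the worst context, with 36 random bases between scar and promoter. Use inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, then DpnI digestion and blunt ligation. Do not substitute an untested designed spacer, because these give unpredictable expression. Shorter spacers seem less consistent, though evidence is limited.
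5. Measure about two 96-well plates of clones by flow cytometry, comparing geometric means with the reference. Test regulated promoters induced and uninduced, with their regulator present, since both states matter.
6. Retest and sequence clones that match the target. The aim is to restore the circuit's balance, so the brightest clone may be wrong. If none match, change the promoter or ribosome binding site.
7. Store each spacer and promoter as one part. Give repeated promoters different spacers to limit recombination. Consider insulating every promoter, since even one that seems indifferent to scars can benefit within a circuit.
8. Change the junction or unit order, and confirm that expression and induction ratios stay near target.
9. Measure the final plasmid, because polymerase can reach beyond the spacer. This approach rests on a few promoters on E. coli plasmids. Other hosts, opposing orientations and downstream interactions are unvalidated.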